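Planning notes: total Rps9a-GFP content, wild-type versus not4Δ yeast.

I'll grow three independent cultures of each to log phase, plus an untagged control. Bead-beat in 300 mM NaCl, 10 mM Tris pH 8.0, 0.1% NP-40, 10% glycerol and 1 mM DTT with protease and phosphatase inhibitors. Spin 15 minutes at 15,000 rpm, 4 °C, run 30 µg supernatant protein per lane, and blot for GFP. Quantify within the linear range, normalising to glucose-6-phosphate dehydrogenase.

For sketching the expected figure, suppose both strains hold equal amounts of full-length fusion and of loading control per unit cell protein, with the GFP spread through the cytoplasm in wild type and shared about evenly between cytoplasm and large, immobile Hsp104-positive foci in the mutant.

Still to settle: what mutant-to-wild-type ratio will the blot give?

This blot measures only what stays in the supernatant. Salt and 0.1% NP-40 release soluble protein and ribosomes, but generally leave aggregates intact, and 15 minutes at 15,000 rpm will pellet large ones. Immobile, Hsp104-positive foci are very likely aggregates of this kind.

Would that loss be enough to matter? About half the mutant's fusion is in foci, against essentially none in wild type, so the loss is large and one-sided. Glucose-6-phosphate dehydrogenase stays soluble in both strains, so normalising to it cannot correct this, and neither can loading 30 µg per lane.

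Expect a mutant-to-wild-type ratio of roughly 0.5 despite a true ratio of 1, or somewhat higher if the foci partly disperse during lysis. Reduced solubility would look like reduced abundance.

For total content, switch to whole-cell denaturing extraction, such as TCA precipitation followed by solubilisation in SDS and urea before any clearing spin. That should give about 1. Run matched supernatant and pellet fractions from the mild lysis alongside to locate the missing half.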